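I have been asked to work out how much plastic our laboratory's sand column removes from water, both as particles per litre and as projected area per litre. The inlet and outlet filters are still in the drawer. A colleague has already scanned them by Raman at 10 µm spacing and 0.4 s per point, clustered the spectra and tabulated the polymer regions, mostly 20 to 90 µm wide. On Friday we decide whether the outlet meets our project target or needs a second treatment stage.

Using that table could pass an outlet that really fails. Brief exposures leave faint rims and whole particles unassigned, possibly losing half the count and two thirds of the area. I will outline the particles in darkfield photographs, validate the outlines against hand-marked images, and identify each particle with a 20 s spectrum near its centre. Then I will divide the confirmed count and summed optical area by the litres filtered. Losses vary between laboratories, so I cannot just multiply up. Dividing mapped area by confirmed optical area will show our own recovery.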